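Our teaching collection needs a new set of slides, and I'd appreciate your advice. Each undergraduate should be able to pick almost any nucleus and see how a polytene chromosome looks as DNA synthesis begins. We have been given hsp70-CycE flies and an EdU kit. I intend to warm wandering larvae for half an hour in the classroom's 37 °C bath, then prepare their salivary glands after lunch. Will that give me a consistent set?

Your bath setting is what catches my eye. At 37 °C, transcription is blocked and probably resumes unevenly, so students would find a jumble of replication stages. Reset it to 35 °C and keep the half-hour exposure. Select the wanderers nearest pupation, as few of their nuclei are still replicating naturally, and dissect after 70–90 minutes on the bench. The improvement hasn't been precisely measured and stocks may differ, so make test slides across 60–100 minutes first. Use the earliest time when nearly all nuclei show bright puffs and dark compact bands.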